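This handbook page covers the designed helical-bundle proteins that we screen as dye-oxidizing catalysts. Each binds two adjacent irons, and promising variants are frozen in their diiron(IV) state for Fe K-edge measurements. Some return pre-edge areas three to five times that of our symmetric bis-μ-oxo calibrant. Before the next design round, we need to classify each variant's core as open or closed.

1. Log these variants as "distorted, topology undetermined." Area cannot sort them, because unequal bridges can make a closed core about four times as intense, rivaling terminal-oxo cores.

2. Model open, symmetric closed, and asymmetric closed cores in each bundle, varying terminal protonation and hydrogen bonding, which both affect intensity. The guide values here come from limited calculations and need recomputing for our proteins.

3. Obtain the Fe–Fe distance by EXAFS, because it tracks topology. Expect approximately 2.8–3.0 Å for closed cores and at least 3.2 Å for open ones.

4. Test iron equivalence by Mössbauer spectroscopy, because the asymmetry that boosts intensity also separates the isomer shifts. Simulate with both calculated shifts, good to about 0.1 mm/s, and the experimental quadrupole splitting, since computed splittings are less dependable. One narrow doublet disfavors asymmetric closure, but two cannot confirm it.

5. Cross-check pre-edge shape, area kΣf, and mean energy Σ(fE)/Σf, using oscillator strengths f and transition energies E. Calibrate k and the energy shift on identically treated known complexes, allowing at least 10% area error.

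6. Classify only when one model fits everything. Step 5 never substitutes for steps 3 and 4.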